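How much of what I detect have I made myself? I've been reading that unbuffered plant extracts are acidic enough to turn arogenate into phenylalanine. Plants rich in that precursor then seem richer in phenylalanine than they are. Adding labelled arogenate reveals the conversion.

Likewise, a concentrated aryl azide dye, supposedly idle without copper, can react with a reactive protein cysteine. The mass spectrum then contains forms absent from the original protein. In both cases, handling makes some of the molecules that are then detected.

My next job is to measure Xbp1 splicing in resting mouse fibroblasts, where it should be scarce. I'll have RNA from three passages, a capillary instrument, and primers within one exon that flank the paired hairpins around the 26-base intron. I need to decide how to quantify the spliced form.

Unspliced template is my abundant precursor, and PCR is my reactive treatment. With Arabidopsis bZIP60, this combination can give a small, reproducible spliced-size peak without splicing, probably through a similar double hairpin. For Xbp1 that's only a suspicion, but it would inflate resting activity.

I know of no protective buffer, so I'll process the precursor alone. Mouse genomic DNA will go through identical PCR, in replicate and at matched unspliced input, on the same run. I'll subtract any spliced-size signal before claiming activity. If dilutions show the unspliced peak saturating, I'll use a spliced RNA standard curve and report corrected copies per microgram instead of a percentage.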